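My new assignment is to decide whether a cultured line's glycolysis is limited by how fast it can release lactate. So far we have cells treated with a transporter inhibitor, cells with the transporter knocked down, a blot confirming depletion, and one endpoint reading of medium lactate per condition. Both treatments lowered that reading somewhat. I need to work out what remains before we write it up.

Medium lactate comes from production followed by export, and at steady state the two are equal: J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out). When permeability P falls, internal lactate can rise until efflux recovers. Our lower endpoints might reflect that delay, a true export limit, or glycolysis slowed by lower intracellular pH (pHi). Neither dose nor blot separates these, so I need sustained flux, P and pHi together.

First, I'll measure pHi in every condition with calibrated cSNARF1, favouring doses that leave it alone. Slipping from 7.2 to 7.1 could cost roughly a fifth of flux.

Second, I'll equilibrate dye-loaded cells in 30 mM lactate for five minutes and rapidly withdraw it, keeping any drug present. The initial rate of pHi rise times intrinsic buffering capacity, obtained by stepwise ammonium removal, gives efflux. Dividing by [H⁺]in[lactate]in gives P, with loaded lactate estimated as 30 mM × 10^(pHi − loading pH). I'll repeat this after long treatments, since another isoform may take over.

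Third, I'll sample output from early on through about 16 hours and fit slopes after any lag. I'll buffer strongly, match starting pH, volume and density, and log medium pH.

Fourth, I'll confirm build-up. Washing loses lactate, so I'll use protein lactylation as an indirect marker, validated with lactate-supplemented and galactose-fed cells. I'll also test added L-lactate, which can strongly slow glycolysis in mouse T cells.

Finally, I'll plot relative flux against relative P. A plateau means compensation, and a proportional drop at unchanged pHi supports export limitation. Wherever pHi fell, I'll vary medium pH in untreated cells to see whether that explains the loss.

Labs disagree here. Pancreatic cancer lines can recover their output, while breast cancer and osteosarcoma lines may not, and near-total blockade could defeat compensation. I have to establish which applies to our cells.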